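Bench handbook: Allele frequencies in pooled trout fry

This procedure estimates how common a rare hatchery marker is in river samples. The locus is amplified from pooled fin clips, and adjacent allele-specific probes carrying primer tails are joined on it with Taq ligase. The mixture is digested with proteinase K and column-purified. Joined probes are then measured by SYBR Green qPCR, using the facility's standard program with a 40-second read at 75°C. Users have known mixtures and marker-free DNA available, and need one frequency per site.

The ligase is digested and removed before the plate reaches the real-time cycler. Read length is a concern in dye-based ligase chain reaction, where active enzyme appears to join probes during each read, even above their Tms, creating background that masks rare alleles. That format calls for the shortest reliable read and one lower-Tm probe per strand. Here nothing can ligate during the read, so use the standard program.

1. Put equal amounts of amplicon into all ligations, so that Ct differences reflect allele frequency.

2. Process frequency standards, about 25 marker-free samples and a no-template ligation alongside the pools. Wrong joins can still form in the initial ligation, and these controls measure them.

3. Digest and purify every tube identically, because uneven recovery would look like a difference between sites.

4. Run the qPCR in triplicate with the 40-second read unchanged. Include water wells to reveal contamination or primer dimers.

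5. Inspect the melt curves. The dye reports any double-stranded DNA, so confirm that there is one product and that it remains double-stranded at 75°C.

6. Apply one threshold throughout and fit the standards to Ct = a + b × log10(frequency). This calibrates the whole procedure, including ligation and recovery.

7. Take the mean m and standard deviation s of the marker-free Cts. The detection limit is 10^((m − 3s − a)/b), and the quantification limit is 10^((m − 10s − a)/b). These prevent background from being reported as hatchery ancestry. If the controls never amplify, establish limits from replicated low standards instead.

8. Convert each pool's mean Ct with frequency = 10^((Ct − a)/b). Give a number only above the quantification limit and within the standards' range. Report values between the limits as detected but not quantifiable, and lower values as not detected.

9. Check independent genomic mixtures to expose bias. Estimated log frequency plotted against true log frequency should have a slope close to one and an intercept close to zero.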